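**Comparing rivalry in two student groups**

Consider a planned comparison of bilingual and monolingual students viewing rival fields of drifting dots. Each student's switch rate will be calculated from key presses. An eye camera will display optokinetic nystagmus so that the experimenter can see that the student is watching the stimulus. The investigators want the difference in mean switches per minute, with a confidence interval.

A switch rate inherits the counting errors of whatever supplies its events. When those events are inferred from nystagmus, the detector matters: at least one raises slow observers' counts and lowers fast observers' counts, although it correlates strongly with reference values. Detected rates must then be plotted against reports and known replay reversals in each group. A common flattened line against each reference indicates a probably understated difference, whereas unequal or unknown errors call for independent confirmation.

In this design, however, every counted event comes from the keyboard. The camera only shows that students are watching. No detected switch enters the rates, so detector bias cannot alter the gap, and calibrating a detector would add nothing.

The ordinary analysis therefore applies. Count each student's reported changes between different exclusive percepts, ignoring mixed periods that return to the same percept, and divide by viewing time. Compare the group means with students as the units of analysis, and present the difference in reported switch rate with its confidence interval.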